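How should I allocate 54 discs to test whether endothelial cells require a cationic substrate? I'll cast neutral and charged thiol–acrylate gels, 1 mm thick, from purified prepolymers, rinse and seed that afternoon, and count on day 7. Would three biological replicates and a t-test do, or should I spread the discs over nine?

Best answer: All your replicates would go almost straight from curing to culture. If that route burdens cells, and one formulation relieves the burden, repetition just gives you a more precise estimate of an inflated benefit.

Glioblastoma cells show this on such gels. Rinsed neutral discs stay sparse, probably owing to leachables, whereas high charge covers up the problem. I can't say endothelial cells will follow, but your t-test could endorse a requirement that cleaning would remove.

Spend the discs on two charges, three treatments and three biological replicates, in triplicate. The treatments are rinsing alone, an hour in 70% ethanol, and several days of dialysis against water followed by that ethanol step. Stagger casting so everything is washed, equilibrated and seeded together. Average the triplicates, then test the charge-by-purification interaction by two-way ANOVA, looking for a gap that shrinks because dialyzed neutral gels improve.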